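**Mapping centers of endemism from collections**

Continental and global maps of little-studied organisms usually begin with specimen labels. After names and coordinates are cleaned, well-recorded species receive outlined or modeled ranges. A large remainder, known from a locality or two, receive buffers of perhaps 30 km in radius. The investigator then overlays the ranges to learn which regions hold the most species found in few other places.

The conventional score adds the reciprocal of each species' area, A. For a poorly known species, however, A is set by the buffer and is usually much too small. Its exaggerated weight creates an island of apparent endemism wherever someone has collected.

Use **w = 1/(A + c)** for every species, with an initial c of **60,000 km²**. The size of the constant is crucial. It is some twenty times the buffer area because it must span the ranges that such species could actually occupy. Corrections on the scale of the buffer leave the islands standing. Rarity still counts, as a single-locality species outweighs one covering a million km² about seventeenfold.

Total the weights in equal-area cells and outline, for example, the top tenth of land. Repeat at 0, 5,000, 15,000, 30,000 and 120,000 km², since the initial value rests only on visual judgment. Select the least damping that removes most buffer-sized islands and retains established small centers. Regional studies and poor dispersers may require less. Disclose which centers are sensitive, and inspect smoothed record density for residual bias.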